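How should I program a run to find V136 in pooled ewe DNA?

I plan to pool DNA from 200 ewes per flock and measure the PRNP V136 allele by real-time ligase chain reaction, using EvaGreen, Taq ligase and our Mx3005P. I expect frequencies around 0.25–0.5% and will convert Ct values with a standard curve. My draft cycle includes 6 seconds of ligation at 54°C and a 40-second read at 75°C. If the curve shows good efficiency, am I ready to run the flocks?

Best answer: Change that read to 30 seconds first. In this assay, the ten extra seconds bring wild-type background forward by about two cycles and make both the detection and quantification limits about three times worse. Efficiency stays the same, so your proposed check would pass even while a flock's one or two carriers were lost in the background. For alleles this rare, you want the shortest hold at which the machine reads reliably.

Keep your 6-second ligation and your 75°C read temperature, and set up the reactions cold to delay no-template signal.

Then judge the assay by its background. Run frequency standards and about 25 wild-type samples with the final program. Fit the standards to Ct = a + b × log10(frequency), and take the mean m and standard deviation s of the wild-type Cts. Each limit is 10^((m − k × s − a)/b), with k = 3 for detection and k = 10 for quantification. Confirm accuracy on known genomic mixtures, then run the flocks and give numerical frequencies for those above the quantification limit.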